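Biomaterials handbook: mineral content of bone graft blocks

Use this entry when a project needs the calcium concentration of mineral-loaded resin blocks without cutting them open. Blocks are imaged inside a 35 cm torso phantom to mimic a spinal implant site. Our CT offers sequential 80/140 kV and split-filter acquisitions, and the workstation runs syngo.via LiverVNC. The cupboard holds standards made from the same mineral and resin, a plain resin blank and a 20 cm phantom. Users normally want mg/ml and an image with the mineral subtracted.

1. Scan the blank and several standards in the torso phantom, using the mode chosen for your blocks. Both diameter and acquisition affect the dual-energy ratio.

2. Plot low-energy HU against high-energy HU and fit a line. Its slope is the ratio to enter.

3. Repeat in the small phantom. A bigger object can raise the ratio in sequential mode yet lower it in split-filter mode, so you need the trend before you can say which way a size adjustment will err.

4. Turn off the iodine beam-hardening correction. This is the most important step. The software takes your entry for a head-sized iodine value and shifts it further than calcium warrants. A torso-derived entry makes matters worse, because size is then counted twice. Recovery is roughly (R_true − 1)/(R_effective − 1), where R_effective is the shifted ratio. With the correction on, expect sequential scans to miss about a fifth of the calcium and leave the blocks bright after subtraction. With the split filter, R_effective seems to reach or pass one, and blocks can hit either end of the HU scale.

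5. Enter the torso slope. The wrong size's slope can still cost tens of HU in sequential mode and a couple of hundred in split-filter mode.

6. Set the basis materials to fat and resin, so that the model describes the actual background.

7. Fit enhancement HU against known concentration with these settings, separately for each size. This line converts block readings to mg/ml.

8. Compare each standard's virtual non-contrast value with the blank, since resin itself lies well above zero HU. Residuals that grow with concentration mean the ratio is too high, and increasingly negative ones mean it is too low. Extra dose or iterative reconstruction will reduce noise but leave this bias.

This guidance has a narrow evidence base. Repeat the measurements after changing mineral or software, or adding tin filtration.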